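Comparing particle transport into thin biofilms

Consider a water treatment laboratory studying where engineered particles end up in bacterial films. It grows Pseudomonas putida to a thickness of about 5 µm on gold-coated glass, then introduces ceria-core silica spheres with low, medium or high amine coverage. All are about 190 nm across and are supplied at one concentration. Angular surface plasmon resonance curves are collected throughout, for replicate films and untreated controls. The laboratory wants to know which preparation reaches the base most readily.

Measure the reflectivity at the bottom of each resonance dip, and rank the preparations by its sustained increase. Particles close to the gold scatter or absorb light, making the dip shallower. The more familiar resonance angle is ambiguous early on. It responds to material in the bottom 300–400 nm, where loosening of the film can mask the addition of particles. It may therefore decline for roughly eight hours under penetrating and non-penetrating preparations alike.

Obtain the minimum reflectivity R and angle θ from a local fit to each dip, preserving the intensity scale between scans. Follow both during growth, when θ climbs and R passes through a small hump, probably as colonies merge. Add particles at a time t₀ after both have settled.

Form the differences ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀), subtract those of the untreated control, and graph them against time. The best candidate has the largest and fastest lasting rise in ΔR, judged against the spread among controls and replicates. On a graph of ΔR against Δθ, weakly interacting particles trace a horizontal path, while penetrating particles trace an ascending one that may initially lean left. Where practical, record for 24–48 hours, since a late angle above the starting value supports accumulation at the base.

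The waveguide feature beside the total internal reflection edge is an unreliable substitute. At this thickness it can be weak and become lost as the edge rounds, and rounding occurs even in untreated, maturing films.

Two checks complete the analysis. A Fresnel model that separates basal from bulk biofilm should show a greater imaginary refractive index in the basal layer, although fits deteriorate with heterogeneity. Confocal imaging then distinguishes true penetration from restructuring, which can also increase R.

Support for this procedure is limited to one species and one kind of particle, so timings and magnitudes need local verification. Compare only similar sizes, compositions and concentrations, and remember that a flat ΔR cannot exclude entry by weak scatterers such as plain silica.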